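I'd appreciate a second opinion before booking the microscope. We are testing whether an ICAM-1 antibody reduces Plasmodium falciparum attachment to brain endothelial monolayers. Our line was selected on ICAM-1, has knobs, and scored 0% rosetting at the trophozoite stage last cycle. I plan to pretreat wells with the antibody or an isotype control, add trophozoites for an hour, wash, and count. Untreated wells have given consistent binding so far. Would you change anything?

Go ahead with the one-hour trophozoite assay. That format can mislead when a line forms rosettes, because the uninfected partners probably get between the parasite's adhesin and the endothelium. Such lines may need to be laid down as unpurified rings and left overnight. Reports on that remedy vary between laboratories, so validate it side by side if you ever take on a rosetting line. Your trophozoites form no rosettes and already bind reliably, which leaves nothing for the extra night to fix.

Use the antibody and isotype control at the same concentration, and include untreated wells and a nonbinding line to define background. Match parasitemia, hematocrit, and monolayer confluence, and keep the washing uniform. Once the slides are fixed and Giemsa-stained, have someone who cannot see the labels score a minimum of ten predetermined fields per well.

Express each result as total attached infected cells divided by the area counted in mm². Repeat on separate days and compare antibody with isotype within each run. A consistent drop supports a role for ICAM-1 in static binding.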